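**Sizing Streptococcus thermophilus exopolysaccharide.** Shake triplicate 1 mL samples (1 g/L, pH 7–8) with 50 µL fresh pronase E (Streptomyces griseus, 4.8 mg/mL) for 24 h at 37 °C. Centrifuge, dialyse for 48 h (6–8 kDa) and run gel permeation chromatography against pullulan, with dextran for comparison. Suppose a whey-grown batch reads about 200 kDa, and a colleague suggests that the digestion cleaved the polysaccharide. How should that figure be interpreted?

Your colleague's idea needs a route by which the digestion could break sugar linkages. Pronase is a mixture of proteases, and these do not hydrolyse a polysaccharide backbone. It is a fairly crude preparation, and you add about 0.24 mg per milligram of sample, so trace glycosidases are conceivable. However, reducing a chain of, say, 2 MDa to 200 kDa takes about nine internal cuts by an enzyme that recognises this particular repeating unit. Such an activity is unlikely to be present by chance, and trimming a few terminal sugars would barely move the peak. Chemical or mechanical breakage is also unlikely with ordinary shaking at pH 7–8 and 37 °C.

Pronase could reduce the apparent size in another way, by removing whey protein that holds chains together in aggregates. An undigested sample might then look larger, but the digested one would better represent individual chains. Residual pronase can survive in the dialysis bag, although its enzymes are mostly a few tens of kilodaltons and should elute later than your peak.

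The main qualification is the calibration. The column separates by hydrodynamic size, so a polymer stiffer or more branched than pullulan will have a somewhat different true mass. That affects how you label the number, but it is no evidence of cleavage.

I would report about 200 kDa as the pullulan-equivalent molar mass of this batch's deproteinised polysaccharide, together with the distribution width. It is a credible value for S. thermophilus, whose polymers vary considerably with strain and growth conditions, and I would not attribute it to the digestion. If your colleague wants a direct check, put an already protein-poor preparation of the same polymer through the procedure with and without pronase. I would expect the peaks to coincide.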